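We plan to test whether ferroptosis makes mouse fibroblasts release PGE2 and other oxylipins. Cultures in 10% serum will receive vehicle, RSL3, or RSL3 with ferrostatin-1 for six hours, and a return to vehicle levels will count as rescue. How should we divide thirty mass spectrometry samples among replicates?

The design credits everything a drug removes to one process. If the drug also touches something else feeding the measurement, the two effects merge. In neurons, a chloride channel blocker can even raise internal chloride, probably by shifting membrane voltage.

Here the second process is everyday prostaglandin release, which ferrostatin-1 can lower in healthy cells. If induction tripled PGE2 and the drug cut all production to a third, rescue would look complete however many replicates we ran.

Spend the samples on six independent replicates of five conditions, adding ferrostatin-1 alone and cell-free medium. Claim rescue only if induction's fold increase is clearly smaller with the drug, measured against drug alone, than without it. Claim release only above both vehicle and cell-free medium, because many oxylipins look elevated when dying cells merely stop consuming them.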